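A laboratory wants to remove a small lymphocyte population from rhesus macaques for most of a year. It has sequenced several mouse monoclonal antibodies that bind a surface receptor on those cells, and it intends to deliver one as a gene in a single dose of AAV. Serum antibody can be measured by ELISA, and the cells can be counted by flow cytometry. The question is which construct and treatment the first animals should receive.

Most people would first graft the binding loops onto rhesus frameworks or add immunosuppression, because vectored HIV antibodies often vanish within weeks. Consider how those losses arise.

In a simple model, muscle supplies antibody at rate P, normal clearance has rate constant k, and anti-drug antibodies (ADA) add clearance a. The serum level settles at C = P/(k + a). Depletion lasts while C exceeds the effective level, which can be a few µg/mL. With a plateau typically in the tens of µg/mL, modest ADA can be tolerated.

The decision therefore depends on whether a becomes large. HIV broadly neutralizing antibodies carry unusually heavy somatic mutation, which correlates with ADA, so borrowing their failure rate can greatly overstate the risk. Unchanged mouse variable domains can sustain depletion for most of a year. Since grafting risks affinity and drugs disturb lymphocytes, the plain chimera should be piloted first.

1. Among good binders, prefer the one nearest its own germline, and leave its variable domains unchanged.
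2. Attach rhesus constant regions, using IgG1 with the half-life-extending LS substitutions and a C-terminal heavy-chain tag.
3. Use a CMV enhancer/chicken beta-actin promoter, furin-P2A between the chains, and three miR-142 target sites in the 3′ untranslated region.
4. Compare native and codon-optimized versions of each chain, take the best-expressing pair, and confirm binding.
5. Choose AAV9-seronegative animals whose target allotypes all bind.
6. Inject 3 × 10^12 genome copies/kg of AAV9 across six intramuscular sites without immunosuppression.
7. Follow antibody, ADA, and every receptor-bearing lineage. Stain for the tag to reveal coated survivors.

A large a shows itself as rising ADA, collapsing antibody, and returning cells together. That is the time to consider grafting or drugs. The evidence is limited to one antibody against a scarce target, and SIV infection may have dampened ADA, so confirm durability in uninfected animals.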